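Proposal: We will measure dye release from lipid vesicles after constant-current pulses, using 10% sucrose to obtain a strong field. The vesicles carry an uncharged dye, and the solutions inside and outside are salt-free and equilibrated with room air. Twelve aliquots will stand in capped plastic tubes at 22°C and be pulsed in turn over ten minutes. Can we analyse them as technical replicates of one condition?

Review: The aliquots wait different lengths of time between preparation and use. That matters whenever the surroundings can undo a prepared state, since later samples then receive a faded treatment. Sucrose injected into living mouse muscle loses its conductance advantage within five minutes, so pulses there must follow immediately. Ions probably enter from the tissue while the fluid disperses.

Such recovery needs a supply of ions or somewhere for the carrier to go. Your tubes offer neither. No tissue surrounds the sucrose, and even a leaky vesicle has no salt to release. At the same temperature and electrode geometry, the first and last aliquots will experience the same field. Prepare them together, pulse them in turn, and analyse all twelve as technical replicates.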